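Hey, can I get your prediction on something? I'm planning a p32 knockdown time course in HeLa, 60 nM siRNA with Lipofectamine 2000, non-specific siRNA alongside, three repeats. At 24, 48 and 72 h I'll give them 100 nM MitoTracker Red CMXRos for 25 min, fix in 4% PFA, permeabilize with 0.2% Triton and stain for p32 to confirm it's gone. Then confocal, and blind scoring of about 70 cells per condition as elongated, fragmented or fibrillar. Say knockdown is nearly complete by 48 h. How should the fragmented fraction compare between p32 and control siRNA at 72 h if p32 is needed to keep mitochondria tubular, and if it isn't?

My first thought is about what this stain takes for granted. CMXRos is meant for living cells with polarized mitochondria: the membrane potential concentrates it, and its chloromethyl group then binds thiols so that it survives PFA and Triton. Control HeLa cells meet those requirements, but p32 supports mitochondrial translation, so losing it could lower the potential. With the p32 signal gone too, could I be left with invisible mitochondria, or patchy tubules that look like fragments?

That would take a near collapse of the potential in a good share of the cells. HeLa cells make plenty of glycolytic ATP, and even respiration-deficient mitochondria can use it to keep some potential. At 100 nM for 25 minutes, I'd expect perhaps dimmer but still traceable mitochondria, and a dimmer tubule still scores as a tubule.

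Shape scoring also relies on flat, well-spread cells, so I wonder about Lipofectamine and 60 nM siRNA causing rounding and stress fragmentation. To hide an effect, that would have to fragment most of the control cells. HeLa generally tolerates this treatment, and your non-specific siRNA measures whatever background it adds.

So if p32 is needed to keep mitochondria tubular, I expect a clearly higher fragmented fraction with p32 siRNA at 72 h, with correspondingly fewer cells in the tubular categories, while controls stay mostly tubular. The gap should be emerging by 48 h and hold or widen by 72 h. If p32 isn't needed, I expect similar, fairly low fragmented fractions in both groups despite the loss of p32 staining. Your design should distinguish these outcomes, although an increase wouldn't tell you whether p32 acts directly on fusion and fission or indirectly through mitochondrial function.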